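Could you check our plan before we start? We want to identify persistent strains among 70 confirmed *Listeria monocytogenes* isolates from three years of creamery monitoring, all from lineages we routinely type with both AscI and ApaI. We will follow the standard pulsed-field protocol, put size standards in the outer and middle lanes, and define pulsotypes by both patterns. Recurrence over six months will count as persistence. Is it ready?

Most people would ask whether separate gels can be compared, but your size standards allow the usual normalisation.

I paused instead at needing both patterns. A fixed requirement distorts a survey when some group of genuine cases cannot satisfy it, because that group drops out wholesale. This happens in *L. innocua*, where some clones give no usable ApaI pattern and even dominant residents can disappear from the analysis.

That bias needs lineages that one enzyme cannot type. You have the species for which the protocol was developed, and lineages in which both enzymes work, so the second digest adds discrimination without excluding a class of strains.

Go ahead as written. Assign ordinary two-enzyme pulsotypes, list the sampling dates for each, and call those spanning at least six months persistent.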